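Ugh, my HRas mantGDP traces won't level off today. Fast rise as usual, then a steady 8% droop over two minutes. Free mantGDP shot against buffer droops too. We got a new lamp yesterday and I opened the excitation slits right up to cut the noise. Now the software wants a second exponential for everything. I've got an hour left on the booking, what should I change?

Narrow the excitation slits again. This is almost certainly photobleaching from the brighter lamp and wider slits, since free mantGDP droops without any protein.

Go back to your previous width or a little below, around 1 to 2 nm, and reset the detector voltage. Shoot mantGDP against buffer for two minutes, aiming for a droop below about 1%. If it persists, narrow further or add a neutral density filter. Recover the signal quality by averaging four or five shots, and use a roughly 400 nm long-pass filter if you currently collect through an emission monochromator.

If less light doesn't help, close the shutter for the middle minute of a shot. Bleaching pauses in the dark, whereas lamp drift or a leaking valve carries on. Give this ten minutes at most, then collect your data, recording for only five to seven half-lives of the rise.

Should some droop remain, save a free mantGDP control at identical settings and fit one exponential plus a linear slope. That will probably rescue today's earlier traces too, provided the rise is much faster than the droop. Don't interpret the second exponential as a binding step.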